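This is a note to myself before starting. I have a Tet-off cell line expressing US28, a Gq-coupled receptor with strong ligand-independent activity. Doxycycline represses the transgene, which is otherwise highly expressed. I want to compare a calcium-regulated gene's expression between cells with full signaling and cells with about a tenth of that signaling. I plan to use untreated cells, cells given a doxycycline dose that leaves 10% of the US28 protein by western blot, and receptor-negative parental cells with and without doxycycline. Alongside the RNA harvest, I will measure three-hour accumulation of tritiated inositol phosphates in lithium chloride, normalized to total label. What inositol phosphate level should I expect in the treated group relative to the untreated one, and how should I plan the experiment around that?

The tempting prediction is 10%, since a receptor that needs no ligand should signal in proportion to its abundance. But that only holds while the receptor is the limiting component, and here a strongly active one is highly expressed. Gq, phospholipase C or the supply of its lipid substrate could be limiting well below full expression, in which case we could remove most of the protein and lose little signal.

Let me put rough numbers on that. If untreated cells carry ten times the receptor needed for a half-maximal response, a simple saturation curve puts them at 91% of maximum and the treated cells at 50%. The treated group would retain 55%. Those numbers are only illustrative, but they show how easily we could call a gene insensitive after barely halving its input.

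Could the assay itself flatten the difference? Three hours in lithium might deplete labeled lipid in the most active cells, and dividing by total label would not correct that. This risk also pushes the ratio upward, and it could mislead us when choosing a dose. Basal turnover raises the ratio too, but the parental cells let us subtract it. They also cover direct effects of doxycycline, so neither of those worries needs anything new.

So I expect clearly more than 10% after subtraction, plausibly half or more, and possibly almost no drop. I am fairly confident of the direction and quite unsure of the size. The western blot cannot choose our dose, and measuring inositol phosphates only at harvest would reveal that too late.

Before collecting any RNA, let's titrate doxycycline through to full repression, using the intended treatment duration and reading inositol phosphates above the matched parental baseline. In that pilot, we should compare one and three hours of accumulation in untreated cells and use the shorter window if it levels off. Then we take the dose that leaves a tenth of the signaling, however faint its band, and run the planned groups with RNA from parallel lithium-free wells.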